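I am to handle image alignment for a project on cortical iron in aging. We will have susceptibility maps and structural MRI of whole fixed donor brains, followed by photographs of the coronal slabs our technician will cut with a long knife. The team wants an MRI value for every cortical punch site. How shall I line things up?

The usual route is to find the best MRI plane and warp within it, but that leaves some cortex sampled at the wrong depth. Hand-cut faces generally trace curved surfaces through the scan.

So I'll end each registration by solving for sideways and depth displacements jointly. My bounds must extend past 6.5 mm, since depth shifts sometimes get that large. Then I'll examine gray-white contours across both halves and along the midline. Should patches still disagree, I'll try one fit per hemisphere, blend and check again. Otherwise, as I expect, I'll keep the single fit.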